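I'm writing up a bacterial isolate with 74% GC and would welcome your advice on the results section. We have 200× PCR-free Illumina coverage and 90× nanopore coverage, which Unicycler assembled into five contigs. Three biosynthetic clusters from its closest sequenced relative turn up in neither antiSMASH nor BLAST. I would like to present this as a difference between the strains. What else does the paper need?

Build a second assembly from only the nanopore reads before you make that claim. Unicycler mainly uses long reads to resolve an Illumina graph, and at 74% GC that graph may lack whole clusters. High depth, PCR-free preparation and few contigs do not rule this out.

Run Canu, then correct indels with Pilon and your short reads. With R10.4 chemistry at your depth, that correction will add little. Distrust frameshifts wherever short reads fail to map uniquely.

Align the result to your hybrid, ignoring contaminants and duplicated contig ends. Extra sequence with normal nanopore depth but scant Illumina depth suggests library bias. Some groups get nearly complete hybrids, and little is known above 70% GC, so let this alignment decide for your isolate.

Search both assemblies for the three clusters by nucleotide alignment, then map raw nanopore reads onto the relative. A cluster covered from end to end is present. Use "absent" only if the new assembly and the reads both lack it. For anything unsettled, write "not detected in this assembly" and name the assembler.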